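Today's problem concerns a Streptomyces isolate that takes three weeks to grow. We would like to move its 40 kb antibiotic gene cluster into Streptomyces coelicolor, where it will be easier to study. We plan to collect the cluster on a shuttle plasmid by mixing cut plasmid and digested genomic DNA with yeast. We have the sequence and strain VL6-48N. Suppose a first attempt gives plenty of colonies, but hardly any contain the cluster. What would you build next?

A linear vector can give you a yeast colony without capturing anything, simply by rejoining its ends. So we need a vector that captures well and also kills the cell when it closes empty.

You might reach for the familiar counter-selection vector, with 50 bp hooks between the ADH1 promoter and URA3. It captures some clusters, but for others it gives no clones at all. The hooks are probably too short, although their sequence or position could be the trouble. Why not lengthen them? Because that gap accepts only about 130 bp altogether. And if you use long arms and abandon counter-selection, those difficult clusters give you plates of empty vector.

Here is the move to remember: put the long arms outside the entire cassette.

Begin by amplifying about 1 kb from each boundary of the cluster. Both pieces must lie on one genomic restriction fragment, and you keep their genomic order and orientation. Then build backbone, left arm, ADH1 promoter, cut site, URA3, right arm, backbone. Between promoter and gene goes only a short linker with a unique site, such as PmeI. Make sure the backbone has no second URA3.

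Now cut at that site. Yes, the arms sit back from the tips, and they still work. If the ends rejoin, URA3 is expressed again, and 5-fluoroorotic acid, or 5-FOA, kills that cell. If both arms recombine, the cluster takes the cassette's place and the cell survives.

Transform spheroplasts of VL6-48N, which lacks functional URA3. Workable amounts are 0.1–0.2 µg of vector and 2–4 µg of digested genomic DNA. Select for the backbone's yeast marker on 1 mg/ml 5-FOA.

Among the closely related Streptomyces clusters for which this advantage is known, most clones come out correct. A little background gets through, so run PCR on both ends and the middle, and send a clone that passes all three on to S. coelicolor.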